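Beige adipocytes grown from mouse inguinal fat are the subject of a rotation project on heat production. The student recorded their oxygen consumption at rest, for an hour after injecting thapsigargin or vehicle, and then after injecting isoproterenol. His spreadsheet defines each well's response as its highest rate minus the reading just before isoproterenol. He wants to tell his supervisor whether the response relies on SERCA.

**1. How could the spreadsheet mislead him?**

Thapsigargin may lift resting respiration toward an unchanged peak, shortening the final step and mimicking inhibition. Subtracting wells given only thapsigargin has the same flaw.

**2. What should replace his formula?**

He should subtract the pre-drug rate from each peak and average within groups. The sensitive fraction is 1 − (treated rise / vehicle rise).

**3. When can he suggest reliance on SERCA?**

He can do so only if this total rise falls without toxicity. Beige cells may differ from brown cells, so he should also compare his pre-drug and post-drug readings.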